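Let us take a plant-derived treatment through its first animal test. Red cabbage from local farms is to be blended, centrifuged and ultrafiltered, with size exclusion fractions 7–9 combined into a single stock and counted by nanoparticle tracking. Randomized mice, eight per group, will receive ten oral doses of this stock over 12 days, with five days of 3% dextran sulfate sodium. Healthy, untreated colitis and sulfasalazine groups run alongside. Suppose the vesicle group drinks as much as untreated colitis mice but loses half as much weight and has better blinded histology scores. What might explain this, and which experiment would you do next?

My first thought with this model is whether treated mice simply took in less dextran sulfate, but equal drinking removes that explanation. Weight and blinded histology also agree, which points to less intestinal injury.

Could growing conditions matter? Harvests may differ in vesicle yield and composition, but every treated mouse receives the same pooled stock. Harvest variation therefore cannot produce this difference between groups. It only bears on whether a later preparation will be equally potent.

I'm more interested in what else is in fractions 7–9. Size exclusion should remove most free pigments and glucosinolates, but large pectins and protein complexes can travel with vesicles, and particle tracking doesn't distinguish them. Plant polysaccharides can affect the gut barrier and microbes, so a contribution is plausible, although they would have to be abundant or potent after purification. That limits which component I credit, while leaving the protection intact.

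My reading is that this vesicle-enriched preparation reduces colitis, most likely by supporting the epithelial barrier or dampening local inflammation, possibly through the microbiota. Next I would split one stock and compare the original material, density-gradient-purified vesicles at matched particle dose, the vesicle-depleted remainder at an equivalent starting volume, and vehicle, all on the same dosing schedule. I'd measure histology, colon length, permeability and colonic cytokines. If protection follows the purified vesicles and is lost from the remainder, I'd attribute it to them and move on to dose response and mechanism.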